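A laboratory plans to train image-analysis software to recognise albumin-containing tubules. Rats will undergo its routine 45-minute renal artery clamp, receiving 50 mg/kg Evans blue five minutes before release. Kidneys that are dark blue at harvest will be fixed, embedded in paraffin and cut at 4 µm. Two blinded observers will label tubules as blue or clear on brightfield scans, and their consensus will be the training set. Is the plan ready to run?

Begin by noticing that specimens are selected at one scale and labelled at another. Intense colour in a thick object does not guarantee visible colour in a shaving of it. The shaving offers less material to absorb light, and its preparation may remove pigment, although neither explanation is established for this tissue.

What has been seen, qualitatively, is that a dark blue post-ischemic kidney can yield sections with colourless tubules. The visible dye lies in vessels, marking blood that entered after injection. Both observers could thus agree perfectly while labelling albumin-filled tubules as negative. The software would learn their error and report almost no leak.

The plan is not ready, because the labels must come from albumin immunostaining. After quenching endogenous peroxidase, incubate sections with anti-albumin at 1:1000 overnight at 4 °C. Apply peroxidase-conjugated secondary at 1:400 for 50 minutes, diaminobenzidine for five minutes and hematoxylin for one. Check injured sections without antibodies, so that heme casts are not taught to the software as albumin. Observers should mark brown lumens and diffusely brown cytoplasm as positive, excluding vessels and small reabsorption droplets. Evans blue remains useful for selecting grossly leaky kidneys and showing which regions were reperfused.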